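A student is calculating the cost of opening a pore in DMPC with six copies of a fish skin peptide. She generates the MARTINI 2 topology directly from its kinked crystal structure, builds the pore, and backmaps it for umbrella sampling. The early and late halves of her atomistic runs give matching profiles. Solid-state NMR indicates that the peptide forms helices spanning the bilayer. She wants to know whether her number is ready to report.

**How do such matching profiles arise?** Short windows keep sampling their starting conformations. A coarse-grained hinge can trap U-shaped peptides for microseconds, producing a steady profile tens of kJ/mol higher than spanning helices would give.

**What should she change?** She should follow the NMR, rebuild with every residue assigned as helical, and leave the atomistic peptides free to bend.

**Will that always help?** No, findings differ between labs. She should check by counting folded and spanning peptides in both preparations, before and after backmapping, and comparing the profiles.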